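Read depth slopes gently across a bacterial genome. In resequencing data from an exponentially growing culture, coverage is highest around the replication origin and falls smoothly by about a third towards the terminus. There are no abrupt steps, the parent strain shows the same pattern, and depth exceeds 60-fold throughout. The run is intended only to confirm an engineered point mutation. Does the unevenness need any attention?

No, this is the normal pattern for an exponentially growing culture, and you can go ahead with confirming the mutation. Many cells were partway through replicating their chromosome at harvest, so sequences near the origin were present in more copies than those near the terminus. A fall of a third corresponds to an origin to terminus ratio of about 1.5, which is unremarkable. The matching parent and the absence of steps support this, since a large duplication or deletion would give a sharp change in depth.

With more than 60-fold coverage everywhere, you have ample data to call a point mutation without normalisation or further sequencing. Open the alignment in IGV or a similar viewer and check that nearly all reads carry the intended base, on both strands and with good mapping quality, while the parent has the original base. A substantial mixture of alleles would call for restreaking and retesting a single colony, after checking that the site is not in a repeat.

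Since you have both genomes, it is worth running them through breseq or Snippy to catch any secondary mutations acquired during construction. If you ever need flatter coverage for copy number work, extract DNA from a stationary phase culture.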